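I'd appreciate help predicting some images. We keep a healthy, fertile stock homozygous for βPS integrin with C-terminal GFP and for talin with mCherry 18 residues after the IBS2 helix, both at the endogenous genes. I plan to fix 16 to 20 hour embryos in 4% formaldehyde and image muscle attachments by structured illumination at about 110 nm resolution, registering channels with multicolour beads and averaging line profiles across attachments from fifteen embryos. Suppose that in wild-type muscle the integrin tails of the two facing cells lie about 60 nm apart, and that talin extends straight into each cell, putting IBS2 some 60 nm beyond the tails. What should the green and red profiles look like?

Tags this bulky could in principle distort the adhesions, but your flies have no untagged copy of either protein. Serious loss of βPS or talin function detaches muscles and kills the embryo, so a healthy, fertile double homozygote is good evidence that the attachments work and that the wild-type geometry is a reasonable guide.

Taking the midline between the cells as zero, the GFP layers lie at about ±30 nm. Their 60 nm separation is well below your 110 nm resolution, so they will merge. The mCherry layers lie at about ±90 nm, and their 180 nm separation is comfortably resolvable. Draw profiles perpendicular to attachments seen edge-on, and centre each on the green peak before averaging, since tilt and membrane folding will partly fill the central dip.

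You should see a single, slightly broadened green peak on the midline, roughly 130 to 140 nm wide at half height, flanked symmetrically by two red peaks about 180 nm apart, with the red dip coinciding with the green maximum.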